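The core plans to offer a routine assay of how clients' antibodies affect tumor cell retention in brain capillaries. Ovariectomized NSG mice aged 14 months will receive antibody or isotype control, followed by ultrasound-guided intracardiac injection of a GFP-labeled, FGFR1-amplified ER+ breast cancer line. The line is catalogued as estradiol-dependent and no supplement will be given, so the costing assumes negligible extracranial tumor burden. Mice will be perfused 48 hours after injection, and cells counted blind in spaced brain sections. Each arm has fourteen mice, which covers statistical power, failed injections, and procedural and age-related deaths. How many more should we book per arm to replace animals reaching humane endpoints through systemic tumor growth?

We would be replacing mice that show weight loss, laboured breathing, paralysis or poor condition, so we need to ask what could produce those signs between injection and perfusion.

The costing's rationale is shaky. FGFR1 amplification can support ER+ cell growth under estrogen deprivation, so a catalogue description of estradiol dependence does not guarantee that the line will stay quiet in ovariectomized mice. Intracardiac injection also seeds bone and viscera, and NSG mice offer little immune resistance. In a study lasting weeks, we would take that seriously.

Here, though, we perfuse at 48 hours. Even granting a generous doubling time of one day, no lag and no cell death, the inoculum could only quadruple. A typical dose of a few hundred thousand cells would become around a million, a few milligrams at most, scattered through the body. In practice most injected cells die, and the survivors will barely have begun leaving the vessels. That cannot produce a tumor-burden endpoint, with or without estradiol, even if a client's antibody stimulates growth.

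The same clinical signs could appear within two days from embolic stroke, bleeding around the heart, poor anesthetic recovery or the frailty of 14-month-old NSG mice. Those are procedural and age-related losses, which the fourteen already cover, so adding animals for them would count them twice.

We should also ask whether growth could masquerade as retention in the GFP count. Two days allows little division in the brain and no established extracranial tumors to reseed it. A low count from a missed ventricle could mimic an effective antibody, but the injections are ultrasound-guided and failures are budgeted for.

The risk of losing mice to systemic tumor growth in this window is negligible. We book no extra animals and go ahead with fourteen per arm.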